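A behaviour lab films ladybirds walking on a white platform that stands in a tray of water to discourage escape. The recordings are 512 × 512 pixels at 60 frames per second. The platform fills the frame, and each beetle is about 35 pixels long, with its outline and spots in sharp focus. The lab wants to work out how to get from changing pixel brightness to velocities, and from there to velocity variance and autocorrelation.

Most people would first try Kanade-Lucas-Tomasi tracking with default settings, and the way these images form supports that choice.

A beetle carries its markings with it, so successive frames satisfy J(x + d) ≈ I(x) for displacement d. Linearising and minimising squared error over a window gives

G d = Σ ∇I (I − J), where G = Σ ∇I ∇Iᵀ.

Spots supply gradients in both directions, making G invertible. Because the markings persist, the matched patch belongs to the same piece of beetle.

That reasoning fails on bare rippling water, where similar crests deform and get confused, causing false jumps. Such footage calls for a window near 129 × 129, one pyramid level and an 8-pixel forward-backward limit. Here the water lies outside the frame, and the targets are distinct solid bodies.

Therefore, keep the 31 × 31 window and three levels. A persistent patch tracked forward and back should return almost to its start, so set the forward-backward limit to 0.25 pixels. Compute v(t) = x(t+1) − x(t), subtract the mean over all trajectories, and calculate variance and autocorrelation.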